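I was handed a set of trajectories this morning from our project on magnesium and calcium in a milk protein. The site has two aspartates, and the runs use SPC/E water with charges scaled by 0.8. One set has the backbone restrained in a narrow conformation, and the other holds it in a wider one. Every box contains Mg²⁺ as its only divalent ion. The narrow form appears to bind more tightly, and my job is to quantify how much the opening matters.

I first need to decide whether the shared scaling factor compromises this comparison. It could if I were ranking magnesium against calcium, since 0.8 can leave calcium too weakly attached to carboxylates and manufacture a preference of a few kJ/mol. For that job I would tune the ions individually against acetate. These boxes, though, compare magnesium with itself, and 0.8 is a reasonable choice for it. I will keep the existing parameters.

I will reweight both sets, define the bound state with the same ion–carbon cutoff, and apply the standard volume and activity corrections. The quantity I need is ΔG°(wide) − ΔG°(narrow), which is positive if opening weakens binding.

Magnesium sheds water slowly, so I will confirm that the runs repeatedly cross between hydration states. I will also move the cutoff a little and estimate uncertainty from trajectory blocks.

Weaker binding in the wider form would make physical sense, because a small ion has more trouble reaching both carboxylates. If the difference survives those routine checks, I will report it as the predicted effect of these two restrained geometries.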